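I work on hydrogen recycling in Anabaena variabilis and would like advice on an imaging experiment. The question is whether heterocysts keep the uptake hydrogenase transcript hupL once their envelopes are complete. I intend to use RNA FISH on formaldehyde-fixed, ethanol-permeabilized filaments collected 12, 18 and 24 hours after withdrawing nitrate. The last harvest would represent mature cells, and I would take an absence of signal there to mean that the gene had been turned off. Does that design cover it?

I would extend it, because your conclusion rests on a time when a related strain gives a misleading blank. Ethanol-treated heterocysts of PCC 7120 show cox2 signal up to roughly 20 hours, none at 24, and signal once more at 48, including in cells of fully mature appearance. Your strain and transcript might follow another schedule or label throughout, so begin by mapping their behavior.

1. From a single culture, collect at 12, 16, 20, 24, 36 and 48 hours. Carry on whatever the 24-hour slide shows, and reserve some culture for later harvests.

2. Fix everything alike, then use 70% ethanol for one hour on the bench, 3–5 hours at 4°C and a final hour on the bench. In PCC 7120 this supports early and late cox2 labeling without removing the blank between them, so use it as a starting recipe.

3. At 16, 24 and 48 hours at least, prepare three portions, one with hupL probes, one with a ribosomal RNA probe and one with none. The last gives your background. If the ribosomal probe lights up vegetative cells and leaves heterocysts dark, set that harvest aside, as it cannot answer your question.

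4. Classify cells from pigment and brightfield images alone. Dim chlorophyll suggests a proheterocyst, and dim chlorophyll with a thick envelope is your criterion for maturity. Apply the same rule to late positives instead of assuming that they have just formed.

5. If hupL seems to disappear from heterocysts that do take the ribosomal probe, confirm the decline by RT-qPCR on thoroughly lysed material.

Grow enough culture for at least two days, and choose the mature-cell harvest for your main experiment from the times when thick-walled heterocysts pass the ribosomal check.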